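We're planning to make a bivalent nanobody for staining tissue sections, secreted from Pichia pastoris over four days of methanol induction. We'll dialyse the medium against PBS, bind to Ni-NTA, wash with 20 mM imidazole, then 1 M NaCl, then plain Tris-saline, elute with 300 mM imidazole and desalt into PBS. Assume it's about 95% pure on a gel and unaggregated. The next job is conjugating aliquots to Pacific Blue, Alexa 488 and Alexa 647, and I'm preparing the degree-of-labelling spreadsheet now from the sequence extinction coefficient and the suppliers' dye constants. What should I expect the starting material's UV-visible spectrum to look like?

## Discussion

What would the sequence alone give me? I'd see a peak near 280 nm, a trough near 250 nm and almost nothing above 320 nm. The spreadsheet assumes this, treating all visible absorbance after labelling as dye.

Is the unlabelled material really colourless? Scattering should be small without aggregates. Imidazole and its impurities should mostly leave on desalting. Little nucleic acid should survive secretion and a 1 M salt wash. But four days on methanol tends to leave Pichia medium yellow to brown. Free riboflavin should dialyse away, while larger pigments and those stuck to protein can remain.

Would these washes remove them? Not reliably. Imidazole removes weak nickel binders, and salt disrupts ionic contacts. Neither targets pigment held hydrophobically. That would follow the nanobody through desalting, and a protein gel could still look 95% pure.

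What would it do to the numbers? Extra absorbance at 280 nm inflates the protein concentration and lowers the apparent labelling for every dye. A tail near 405 nm also counts as Pacific Blue, which absorbs fairly weakly, so that ratio could be pushed upward overall. Alexa 488 should suffer less direct overlap, and Alexa 647 almost none. Equally labelled aliquots could therefore look different.

I expect a 280 nm peak on a sloping background, with a partly filled trough and a tail reaching past 400 nm. A concentrated stock may look faintly yellow. I think this is more likely than not, though I can't predict its size. I'd scan the unlabelled stock against its desalting buffer and add spreadsheet terms for that background, scaled to protein concentration. I'd also establish that concentration independently of absorbance, ideally by amino acid analysis.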